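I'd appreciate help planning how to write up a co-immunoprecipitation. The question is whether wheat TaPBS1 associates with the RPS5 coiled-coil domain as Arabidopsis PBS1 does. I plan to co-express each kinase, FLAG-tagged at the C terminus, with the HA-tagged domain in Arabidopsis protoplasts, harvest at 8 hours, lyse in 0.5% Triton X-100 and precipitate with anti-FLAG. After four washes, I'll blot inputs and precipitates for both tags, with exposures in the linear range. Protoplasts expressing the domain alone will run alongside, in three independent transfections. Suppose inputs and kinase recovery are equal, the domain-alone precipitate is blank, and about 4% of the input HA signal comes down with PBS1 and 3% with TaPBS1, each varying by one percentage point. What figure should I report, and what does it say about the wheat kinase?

The first thing to consider is whether the HA signal could come down without binding the kinase. Your blank domain-alone precipitate excludes appreciable sticking to the beads or antibody, but that sample contains no FLAG protein, so the coiled coil could in principle be binding the tag. To explain your result, this eight-residue peptide would have to hold several percent of the domain through four washes, while the tag on each captured kinase is itself engaged by antibody. That is unlikely, particularly as association with PBS1 is already established for this domain. An unrelated FLAG-tagged protein would test it formally, but your interpretation need not wait for one.

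The other risk is reading too much into 4% versus 3%. Equal inputs, equal kinase recovery and linear exposures make the comparison fair, but the gap is no larger than the variation between transfections. Recovery also depends on how much complex survives lysis and washing, so the ratio of about 0.75 is not a relative affinity. A few percent is an ordinary co-immunoprecipitation yield, and a severe binding defect should have left the wheat signal much nearer the blank.

Report the percentage of input HA recovered, corrected for the fractions loaded: 3 ± 1% with TaPBS1 and 4 ± 1% with PBS1, with none detectable for the domain alone. State what the ± represents, and show the three individual values beside a representative blot of inputs and precipitates. You can write that TaPBS1 associates with the RPS5 coiled-coil domain in Arabidopsis protoplasts, with recovery comparable to that obtained with Arabidopsis PBS1. The data do not establish that it binds more weakly, and direct contact and activation of RPS5 remain separate questions.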